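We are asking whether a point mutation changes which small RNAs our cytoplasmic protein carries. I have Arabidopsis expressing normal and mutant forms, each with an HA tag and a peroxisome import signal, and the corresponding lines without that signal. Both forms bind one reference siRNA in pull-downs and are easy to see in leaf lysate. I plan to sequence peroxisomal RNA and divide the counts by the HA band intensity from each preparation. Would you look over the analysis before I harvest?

Drop the division by HA intensity. That band shows only the protein remaining at harvest. A tagged carrier can deliver plenty of RNA and be nearly absent from peroxisomes, even when probed with its own antibody and abundant in lysate. Dividing by such a trace could manufacture a large difference between your variants.

First establish delivery for each form. Process it alongside its signal-free partner, using roughly 20 grams of fresh leaves that have never been frozen. The reference siRNA should occur in both lysates but only in the targeted line's peroxisomes, across biological replicates with similar marker recovery.

For the protein figure, try increasing peroxisomal loads, use more for the fusion than for the separate marker blot, and disclose the difference. Weak bands are known from only a few fusions, so this also shows how yours behave.

Then compare the sets of targeting-dependent RNAs, checking by mass spectrometry or immunoblot for other carriers. Do not translate the counts into affinities or import efficiencies. If the mutant yields neither cargo nor protein, its import is unproven, and you cannot infer lost binding.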